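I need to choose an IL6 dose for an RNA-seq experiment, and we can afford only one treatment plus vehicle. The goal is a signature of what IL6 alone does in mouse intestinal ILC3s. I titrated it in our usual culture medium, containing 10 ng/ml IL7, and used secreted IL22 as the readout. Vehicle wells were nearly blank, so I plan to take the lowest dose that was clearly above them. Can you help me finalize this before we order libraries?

The IL7 in your titration medium could be determining which dose looks sufficient. It can enhance IL6-induced IL22 without producing much itself, so nearly blank vehicle wells do not clear it. Your lowest effective dose might do very little alone, and you would then pay to sequence a joint response and label it an IL6 signature. This cooperation rests on one mouse lymphoma line, so check it in your ILC3s with an inexpensive plate first.

1. Wash the cells well, and prepare cells and stimuli in medium lacking IL7.
2. Run IL6 at 0, 1, 10 and 50 ng/ml, once without IL7 and once with your usual 10 ng/ml. Include 10 ng/ml IL23 in both series. If the sort is small, cut a dose and keep both series. Any IL1β or TNFα in your medium needs the same treatment.
3. After 24 hours, record IL22 and viable cell number for each well.
4. For every dose, find the unassisted effect, IL6 alone minus vehicle, and the assisted effect, both cytokines minus IL7 alone. Assisted minus unassisted is the interaction. Repeat with independent sorts.
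5. Compare the effects per viable cell too, and require a preserved IL23 response without IL7. Otherwise deprivation could masquerade as synergy and fill your libraries with stress transcripts.
6. Choose the lowest dose with a reproducible unassisted effect in healthy cells, and sequence it against vehicle under those same conditions.

If the cells cannot tolerate withdrawal, try a shorter exposure or the least IL7 that maintains viability. If no dose works alone, try 48 hours where survival permits. Should you end up retaining IL7, name the result an IL6 signature in the presence of IL7. Even after a successful washout, disclose the culture history, because priming may persist.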